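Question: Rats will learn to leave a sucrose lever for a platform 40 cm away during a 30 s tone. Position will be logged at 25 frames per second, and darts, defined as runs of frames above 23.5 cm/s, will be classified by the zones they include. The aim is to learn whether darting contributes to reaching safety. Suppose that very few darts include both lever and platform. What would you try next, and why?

Model answer: The classification asks a segment selected for being fast to contain two places where the animal is usually slow. Thresholding removes the low parts of a signal, so it tends to discard a journey's origin and destination.

A dart lasting 300 ms near this threshold spans about 7 cm, far short of the 40 cm gap. It could sit within a complete escape and still touch one zone or none. A scarcity of both-zone darts could thus lead to the false conclusion that darting has little to do with reaching safety.

I would next reclassify the same darts as parts of longer movements. Having merged fragments under 0.8 s apart, I would extend each by 1 s in both directions and label the zones again, requiring lever before platform for a move toward safety. If darts are embedded in escapes, many should now qualify. Because any longer window touches more zones, I would compare with non-dart windows of equal length from the same rat, cue period and starting zone. I would also try 0.5 and 2 s, and report original and extended classifications.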